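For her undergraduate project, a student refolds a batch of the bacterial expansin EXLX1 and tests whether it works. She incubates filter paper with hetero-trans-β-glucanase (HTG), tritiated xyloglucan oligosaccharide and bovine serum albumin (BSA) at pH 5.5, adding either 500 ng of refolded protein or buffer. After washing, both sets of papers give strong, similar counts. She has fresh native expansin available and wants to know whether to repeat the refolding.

**1. Do these counts show that refolding failed?**

They do not. Although HTG works best at pH 5.5, even active expansin gives insignificant stimulation there. The effect is strongest at pH 4.5 and moderate at pH 6–6.8, for unknown reasons.

**2. How should she retest the batch?**

Because the evidence is limited, she should first compare native expansin with buffer in triplicate at pH 4.5, 5.5, 6 and 6.8, checking the pH in complete mock mixtures. After subtracting inactive-HTG blanks, she calculates R = counts with expansin / counts with buffer. She picks the pH with the largest reproducible R and counts well above background, then reads her refolded batch against a native dose curve run alongside.

**3. Should she remove the BSA in case it masks the effect?**

She should keep it at 0.33 mg/ml. BSA appears to prevent HTG from being immobilised on cellulose, so without it even misfolded protein might seem active. True stimulation survives a large excess of BSA, which makes adding more a useful check.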